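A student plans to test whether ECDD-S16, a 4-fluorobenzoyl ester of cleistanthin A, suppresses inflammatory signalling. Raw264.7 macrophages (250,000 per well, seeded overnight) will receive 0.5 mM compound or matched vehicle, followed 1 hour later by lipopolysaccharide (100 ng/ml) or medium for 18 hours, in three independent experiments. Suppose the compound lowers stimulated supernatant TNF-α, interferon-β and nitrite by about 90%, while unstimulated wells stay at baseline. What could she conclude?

She could conclude only that treated wells released less TNF-α, interferon-β and nitrite. She could not yet say that the compound suppresses inflammatory signalling, because cell death is a likely explanation.

The dose is the difficulty. Cleistanthin A is a cytotoxic diphyllin glycoside, and compounds of this family inhibit the vacuolar ATPase and can harm cultured cells at low micromolar concentrations or below. The ester's potency may differ, but 0.5 mM is roughly a hundredfold or more above that range, and exposure lasts 19 hours. All three readouts require living cells making new protein, so early death or severe injury would lower them together, just as described.

Her controls cannot separate these explanations. The vehicle accounts only for the solvent, and unstimulated wells would stay at baseline whether their cells were healthy or dead. Three independent experiments would reproduce toxicity as faithfully as true inhibition.

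She should run a dilution series from nanomolar concentrations upwards, with and without lipopolysaccharide, and measure viability at 19 hours by live/dead cell counts alongside an ATP or LDH assay. She should also look for precipitate at the higher doses. If the mediators fall at concentrations that leave viable cell numbers intact, she has evidence of suppression, and can examine early NF-κB and IRF3 activation to locate it. If they fall only as viability falls, the result is cytotoxicity.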